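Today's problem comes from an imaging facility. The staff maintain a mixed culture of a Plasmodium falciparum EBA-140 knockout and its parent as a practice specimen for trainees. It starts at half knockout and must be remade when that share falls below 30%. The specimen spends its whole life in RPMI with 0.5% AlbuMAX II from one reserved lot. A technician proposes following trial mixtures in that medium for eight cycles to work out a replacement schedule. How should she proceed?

She should go ahead with the competition in AlbuMAX, just as she proposes.

You may have hesitated at the name EBA-140. The cost of losing an invasion ligand can be slight in AlbuMAX and many times greater in human serum. When we want to say how much a gene matters to the parasite, we therefore adapt the lines to both media and compete them in both. But look at where this specimen lives. It never leaves the medium she will test, right down to the lot. The rate of loss in that medium is exactly the quantity she needs, and a serum measurement could not change her schedule.

First, she grows the two lines separately in the facility's medium, allowing two cycles to settle if they have come from other conditions.

Second, she synchronizes them and mixes rings one to one in replicate wells. Five milliliters at 5% hematocrit and 1% parasitemia will work, with daily feeding and regular dilution back to 1%, provided the real specimen is handled the same way.

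Third, she collects DNA at mixing and every 48 hours for eight cycles.

Fourth, she measures the knockout fraction, p, with an assay calibrated on known DNA mixtures, setting aside readings outside its quantifiable range.

Fifth, she regresses ln[p/(1−p)] on cycle number for each well. The negative of the slope is s, the cost per cycle, which she reports with its uncertainty and the name of the medium.

Finally, she converts s into time. The log odds begin at zero and reach about −0.85 at 30%, so the mixture lasts about 0.85/s cycles, or 1.7/s days. Using the upper confidence limit of s gives a cautious schedule. If she sees no decline, she can adopt the sixteen days she has actually observed. An occasional spot check, especially when the red cell donor changes, will tell her whether the schedule still holds.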